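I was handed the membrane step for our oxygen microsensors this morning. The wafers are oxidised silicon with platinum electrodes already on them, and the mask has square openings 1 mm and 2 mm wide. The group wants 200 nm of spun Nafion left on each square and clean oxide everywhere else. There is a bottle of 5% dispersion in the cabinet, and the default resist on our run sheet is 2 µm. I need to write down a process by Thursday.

Ten times the film sounds comfortable, but what will those walls actually stand in? One part stock to five parts isopropanol gives about 0.3% solids by volume. Dividing 200 nm by 0.003, I get nearly 70 µm of liquid. A 2 µm wall would surface very late, so I could end up peeling off one connected skin, squares included.

I'll use 15–20 µm of AZ 4620 instead. Those walls should emerge while the dispersion can still separate into individual pools.

I'll spin for 3–10 seconds at 750–1000 rpm, then give it 20 minutes in the convection oven at 120 °C. A scrap piece goes first, so I can find the solvent, soak and agitation that remove baked resist.

Deep wells might retain extra liquid, so I'll profile the centres and rims, adjust dilution, and tally missing or joined squares. Bridging would mean applying less Nafion first.

I can't claim that 2 µm must fail, since this is one lab's practice. Still, thick resist is my better starting bet.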